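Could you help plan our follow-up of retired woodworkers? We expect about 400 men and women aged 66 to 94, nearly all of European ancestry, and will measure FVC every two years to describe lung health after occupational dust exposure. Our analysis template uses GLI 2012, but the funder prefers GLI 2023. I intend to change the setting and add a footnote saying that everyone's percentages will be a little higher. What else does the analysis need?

Drop that footnote, because your oldest participants will move the other way. At average height, GLI 2023 predicts a higher FVC than every GLI 2012 group after about 78 in women and 91 in men, and earlier in taller people. It also predicts relative annual decline that is about a quarter to a third slower over ages 65 to 95. The same measured loss will therefore look worse against it, which you could mistake for a lingering effect of dust.

1. Before changing the setting, calculate GLI 2012 and GLI 2023 predictions for each participant's sex, height and age at every visit. This comparison matters most. The pattern above covers the 25th to 75th height percentiles, so take the direction for anyone unusually short or tall from their own calculation.

2. Check the code with a 163 cm woman. Her GLI 2023 prediction should rise above the GLI 2012 European one near age 78. If it does not, fix the implementation.

3. Plot both predicted volumes against age for each sex. Also compare annual decline, calculated as 100 × (prediction now − prediction a year later) / prediction now.

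4. Convert any existing result by multiplying its percent predicted by the old prediction divided by the new one. Do this separately for each visit, because the ratio changes with age.

5. Run the analysis with GLI 2023, then repeat it with GLI 2012 Other. That average of the four groups needs no ancestry assignment, stays within their range and retains the 2012 age trajectory. These properties do not establish that it is more accurate, and using it alone departs from the ATS/ERS recommendation.

Send the funder both analyses, each with one reference throughout follow-up, and replace the footnote with your plot showing where the predictions cross.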